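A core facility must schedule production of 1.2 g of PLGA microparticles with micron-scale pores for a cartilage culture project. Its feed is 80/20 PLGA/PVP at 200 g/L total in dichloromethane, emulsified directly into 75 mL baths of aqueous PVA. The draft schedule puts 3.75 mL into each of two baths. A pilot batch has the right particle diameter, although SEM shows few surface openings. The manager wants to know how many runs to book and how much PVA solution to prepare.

Pore size in these particles rises and then falls steeply as the oil-to-water ratio increases, so the required pores fix how much each bath can produce. For an 80/20 feed, 1% v/v gives submicron pores, 2–2.5% gives micron-scale pores, and 3% or more leaves small pores at best. The draft uses 5%. Calculating from dichloromethane saturation, about 1–1.5%, would err the other way, since the peak lies above it.

Let r be the ratio, V the bath volume, c the total polymer concentration and f the PLGA fraction. Each bath takes rV of oil. Because the PVP washes out, the most it can yield is:

mass per run = r × V × c × f.

With r = 0.02, each bath takes 1.5 mL and yields at most 1.5 mL × 200 mg/mL × 0.8 = 240 mg. The order therefore needs at least five runs and 375 mL of PVA solution. Divide both by the measured recovery after sieving, and round up to whole runs.

The value of r is only thinly established and may shift with polymer grade, mixing or evaporation. Confirm it by SEM at 1.5%, 2%, 2.5% and 3% before booking.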